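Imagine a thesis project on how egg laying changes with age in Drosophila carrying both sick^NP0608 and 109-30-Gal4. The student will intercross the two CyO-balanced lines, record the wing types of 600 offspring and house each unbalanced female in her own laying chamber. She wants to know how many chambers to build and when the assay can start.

1. Will she need 100 chambers?

No. That figure assumes one third of the adults carry both insertions. The driver resides in *sickie* and fails to complement the lethal sick^NP0608, leaving few or none.

2. What should precede any project of this kind?

She should identify the driver's host gene and count wing classes from a small cross. Here that could also reveal survivors, which the brief existing report doesn't exclude.

3. When should she schedule the assay?

She should leave it unscheduled, build nothing yet and redesign the project around flies that don't need both chromosomes.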